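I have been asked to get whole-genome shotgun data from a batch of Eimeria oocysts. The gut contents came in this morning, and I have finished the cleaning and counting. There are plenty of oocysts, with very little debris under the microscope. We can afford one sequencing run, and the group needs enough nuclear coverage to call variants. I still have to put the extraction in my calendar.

My instinct is to extract this week, but I could get almost no parasite reads. Host and bacterial DNA probably survives washing and needs time to decay. I will keep the oocysts agitated in 2% potassium dichromate at about 21°C for five weeks, without freezing them, then wash and bead-beat them. Coverage could rise tens of times, mostly well after sporulation, with no meaningful organellar penalty. Since the evidence for that timing is thin, I will run qPCR on weekly aliquots and proceed when parasite nuclear copies per nanogram level off.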